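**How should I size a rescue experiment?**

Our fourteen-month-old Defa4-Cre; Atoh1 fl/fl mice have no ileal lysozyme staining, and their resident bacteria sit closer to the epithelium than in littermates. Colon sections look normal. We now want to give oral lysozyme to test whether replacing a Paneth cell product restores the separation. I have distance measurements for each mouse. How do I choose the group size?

**Best answer**

Most people would put the mutant-control difference into a power calculation, but that assumes Paneth loss explains it. At fourteen months, this cross may also lack small intestinal goblet and enteroendocrine cells, even with a normal colon. Missing mucus could explain your distances, and lysozyme would not replace it. The evidence for this progression is slim, so first count MUC2-positive and chromogranin A-positive cells in your mutant and littermate ileum. If they are depleted, remeasure the distances in young mutants with confirmed Paneth-only loss, and size the rescue from those values.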